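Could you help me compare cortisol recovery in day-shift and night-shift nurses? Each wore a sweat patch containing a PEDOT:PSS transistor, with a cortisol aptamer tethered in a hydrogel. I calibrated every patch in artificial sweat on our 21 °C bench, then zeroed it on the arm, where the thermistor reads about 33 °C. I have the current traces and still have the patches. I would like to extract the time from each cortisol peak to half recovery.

Your patches were calibrated twelve degrees cooler than they were worn. Cortisol is neutral, so the transistor sees the aptamer changing shape. Warming alters the unbound fold and can erase or invert the signal while binding continues. Your peaks could be troughs, and zeroing cannot correct that.

Before comparing shifts, run sweat standards at temperatures spanning your thermistor logs. Fit the signed current change to S = Smax·c/(K + c), allowing negative Smax. Convert traces with c = K·S/(Smax − S), using temperature-matched parameters and a cortisol-free baseline. Exclude periods at temperatures where standards give no response, then estimate recovery.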